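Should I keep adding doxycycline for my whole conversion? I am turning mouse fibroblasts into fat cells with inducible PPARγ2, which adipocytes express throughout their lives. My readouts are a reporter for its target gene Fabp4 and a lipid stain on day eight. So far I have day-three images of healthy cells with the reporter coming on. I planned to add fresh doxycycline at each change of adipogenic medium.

Keep adding doxycycline through day eight, and compare with uninduced wells in the same medium. Repeated induction is a concern when a factor normally acts briefly and then subsides. With Etv2 in zebrafish muscle, for example, four heat shocks 12 hours apart can erase the target reporter response that one produces, although cultured human cells can convert under continuous ETV2. Your factor stays on in mature adipocytes and maintains their identity, so sustained expression matches its normal job. Score the reporter and lipid droplets as you planned.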